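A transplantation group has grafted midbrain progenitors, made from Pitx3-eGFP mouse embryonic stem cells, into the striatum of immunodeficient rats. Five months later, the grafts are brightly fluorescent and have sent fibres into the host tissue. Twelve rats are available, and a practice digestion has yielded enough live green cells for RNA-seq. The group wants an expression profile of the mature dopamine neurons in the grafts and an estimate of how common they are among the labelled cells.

**1. Most people would first pool the live green cells and confirm Th enrichment. Why is that insufficient?**

Pitx3 expression does not establish dopamine identity. In adult mouse midbrain, the reporter includes neurons low in the transporter Dat (Slc6a3), about half of which lack dopamine machinery. Dat-low cells can swell from around one labelled cell in ten to more than one in two during isolation. Poor survival of long-projecting dopamine neurons is the likely, though unproven, reason. Healthy unwanted neurons pass viability gates, and even a badly mixed pool has much more Th than the negative fraction.

**2. How should the group obtain its profile?**

It needs a second criterion for identity. First it should define the target, reporting that a Dat-high definition omits Th-positive, Dat-low subtypes. Because these grafts carry only GFP, it should index-sort live, nucleated, green singlets and sequence them individually. Counts are then summed per rat from clusters co-expressing Th, Slc18a2 and Slc6a3, with Dat-low clusters kept apart.

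Th-negative cells expressing Nxph4 and Slc17a6, or Gad2 and Slc32a1, reveal contamination, although those markers alone do not disqualify a Th-positive cell. GFP brightness becomes a usable gate only if the index data show that it separates the groups.

**3. How can the group tell whether its sample represents the grafts?**

It should reserve several rats for histology at the same time point and count GFP, TH and Slc6a3 overlap throughout their grafts. For each cell class, the tissue fraction t and sorted fraction s give a relative recovery of [s/(1−s)]/[t/(1−t)]. A value of one means no bias. Midbrain figures may not apply to grafts and must not be borrowed as a correction.

Abundances should come from the sections, which also supply subtype weights for a representative profile. If losses are severe, the group should consider sequencing nuclei and check their composition in the same way.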